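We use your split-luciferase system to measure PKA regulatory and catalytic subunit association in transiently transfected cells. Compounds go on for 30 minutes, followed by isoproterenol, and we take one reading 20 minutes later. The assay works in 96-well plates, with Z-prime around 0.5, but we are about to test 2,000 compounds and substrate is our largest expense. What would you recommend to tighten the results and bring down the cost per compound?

The most useful change is to read each well just before isoproterenol and divide the final reading by that baseline. This cancels much of the variation in cell number and transfection, using the same dose of live-cell substrate. If the signal lasts, add substrate and read before the compounds too, which flags luciferase inhibitors and compounds that alter basal association.

Next, move to white 384-well plates at 20 to 25 µl, cutting substrate about fourfold. With 32 stimulated and 32 unstimulated controls per plate, 2,000 compounds fit on seven plates. Screen once and replicate only the hits. Try half and quarter strength substrate, accepting either only if it holds up through the last read.

Transfect in bulk and freeze one batch for the whole screen. A stable line is worthwhile if more screens will follow. Run an isoproterenol time course as well, because the response often peaks within minutes and may have faded by 20. For inhibitors, stimulate near the EC80, using fresh isoproterenol with ascorbate and matched DMSO.

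Before committing, run control plates on two days and look for Z-prime consistently above 0.5. If dispensing limits you in 384 wells, half-area 96-well plates still halve the cost. Retest hits with forskolin to separate receptor-level effects from downstream ones, and counterscreen against intact luciferase.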